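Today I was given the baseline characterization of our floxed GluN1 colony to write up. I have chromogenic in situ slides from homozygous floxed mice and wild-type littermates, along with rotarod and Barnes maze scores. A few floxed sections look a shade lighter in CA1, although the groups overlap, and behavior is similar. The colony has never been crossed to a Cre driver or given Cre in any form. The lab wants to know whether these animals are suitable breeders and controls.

Ordinarily I would compare staining and behavior and call expression grossly normal, a reading whose weakness is that a dark cell layer can conceal neurons with no receptors. That matters where Cre has been removing the gene cell by cell. Under those conditions, even slight fading can accompany loss of NMDA currents in something like half the neurons, and I would want each recorded cell scored separately.

These mice have never encountered Cre, however. Their loxP sites are still awaiting a recombinase, so nothing has divided CA1 into deleted and undeleted populations. A few lighter sections within overlapping groups fit ordinary variation in thickness or color development.

I will do the usual comparison, using matched sections processed together and treating each mouse as one observation. Provided that agrees with my first look, I will write that the floxed mice show no evident change in GluN1 staining, report their task performance, and recommend them as breeders and controls. This job does not need a patch-clamp survey for deleted cells.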